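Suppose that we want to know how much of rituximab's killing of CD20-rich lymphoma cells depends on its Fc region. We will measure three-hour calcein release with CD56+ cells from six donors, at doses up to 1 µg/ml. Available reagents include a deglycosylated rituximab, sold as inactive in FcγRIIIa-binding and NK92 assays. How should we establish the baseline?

One candidate for the baseline has been disabled by a treatment, with the working part still physically present. Such treatments often leave a little activity, which becomes large when something amplifies it. Irradiated soil, for example, can retain a few live bacteria, and after rewetting these may multiply enough to be mistaken for growth of a strain added on purpose.

Here the treatment is sugar removal, and the amplification would come from densely coated targets and primary effectors, which can respond to far less antibody than NK92 cells need. Any remaining activity would raise the baseline, making Fc-dependent killing look Fc-independent.

For rituximab this is a suspicion. Deglycosylated trastuzumab, however, appears inactive in both of those assays and still drives killing by primary cells. Its curve lies roughly 200-fold to the right of its parent's and reaches about 40% of the parent's lysis by 1 µg/ml.

Therefore use effectors plus targets without antibody as the baseline, and treat the deglycosylated rituximab as a weakened antibody. Titrate both forms within each donor, in tenfold steps from 0.0001 to 1,000 ng/ml. To test Fc independence, add F(ab')2 fragments, which lack the Fc, and antibody-treated targets without effectors. Call the deglycosylated form silent only at doses where it matches the baseline.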